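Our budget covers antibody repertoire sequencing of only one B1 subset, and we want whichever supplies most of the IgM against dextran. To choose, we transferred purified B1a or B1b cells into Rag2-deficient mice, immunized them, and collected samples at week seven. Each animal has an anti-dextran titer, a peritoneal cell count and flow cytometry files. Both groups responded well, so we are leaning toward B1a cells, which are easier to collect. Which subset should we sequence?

Antibody comes from the cells a recipient comes to carry, and B1a recipients can accumulate B1b cells. If A and B are recovered B1a and B1b numbers, and p and q their outputs per cell, then titer ≈ pA + qB. Even with p near zero, groups with similar B respond alike, and dividing by A + B cannot separate p from q.

Therefore, calculate A and B per mouse as live lavage cells × subset fraction of live cells. Plot titer against each, and favor the subset it follows within both groups. Reports of drift are limited and conflicting, so check your files before ordering sequencing.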